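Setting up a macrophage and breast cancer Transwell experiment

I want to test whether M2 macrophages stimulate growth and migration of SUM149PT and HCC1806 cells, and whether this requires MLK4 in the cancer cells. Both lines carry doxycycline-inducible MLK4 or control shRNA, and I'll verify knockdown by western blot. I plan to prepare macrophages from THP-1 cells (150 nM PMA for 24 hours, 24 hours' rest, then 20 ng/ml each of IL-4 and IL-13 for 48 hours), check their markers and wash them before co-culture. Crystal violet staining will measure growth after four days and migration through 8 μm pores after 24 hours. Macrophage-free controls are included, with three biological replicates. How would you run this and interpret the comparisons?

The informative comparison is how much macrophages stimulate each line with and without MLK4, since knockdown alone may slow growth or movement.

One concern is that THP-1 cells are leukaemic and only approximate primary M2 macrophages. To create a false MLK4 dependence, they would have to act through signals that primary cells essentially do not supply. Their secretions overlap substantially, so a different effect size is more likely than a wholly artificial mechanism. Donor-derived macrophages would extend the finding but are not needed to interpret this experiment.

Doxycycline can also affect proliferation and metalloproteinase activity, and it will reach both compartments. However, control-shRNA cultures receive the same exposure, so it cannot readily explain an MLK4-specific difference. Carried-over PMA could stimulate the cancer cells directly, but the rest period, medium changes and final washes should leave little.

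The plan is sound. Induce knockdown for roughly 72 hours, maintain doxycycline throughout, and confirm that knockdown lasts to day four. For each line, cross both shRNAs with the presence or absence of macrophages, using identical medium and serum. For growth, put macrophages in 0.4 μm inserts above cancer cells seeded to remain subconfluent, then remove the inserts before staining. For migration, put macrophages in the lower well and equal numbers of viable cancer cells in the 8 μm inserts, then swab the upper face and score the underside. A parallel 24-hour cell count will show whether growth contributes. Calculate stimulation relative to each shRNA's own macrophage-free control and test the macrophage-by-knockdown interaction on log-transformed values. Stimulation that disappears with knockdown supports a requirement for MLK4, reduced stimulation supports a contribution, and unchanged fold stimulation from a lower baseline means that MLK4 supports basal behaviour without evidently mediating the macrophage response.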